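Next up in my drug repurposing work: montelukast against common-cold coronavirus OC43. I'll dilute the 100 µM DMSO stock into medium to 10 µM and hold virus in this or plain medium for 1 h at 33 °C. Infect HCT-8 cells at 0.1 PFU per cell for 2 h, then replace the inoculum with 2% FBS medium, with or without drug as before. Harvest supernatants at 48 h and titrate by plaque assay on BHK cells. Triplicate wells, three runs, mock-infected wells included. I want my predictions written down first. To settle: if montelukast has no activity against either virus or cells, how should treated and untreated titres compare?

I'll start with what differs between the arms if montelukast does nothing. Going from a 100 µM stock to 10 µM is a tenfold dilution, so the treated medium contains 10% DMSO, while the plain medium contains none. Cell cultures usually tolerate roughly 0.1 to 0.5%, and this is twenty to a hundred times that.

The virus meets the solvent first, for an hour at 33 °C. OC43 is enveloped and might lose some infectivity, although I wouldn't count on a large effect from that step alone. The cells are the much bigger concern, because they sit in 10% DMSO during infection and for the following two days. That exposure imposes severe osmotic and membrane stress, and I would expect arrested growth, rounding, detachment and extensive death. Such a monolayer will make little virus. Solvent carried into the plaque assay matters much less, since serial dilution removes it from all but the most concentrated samples.

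The mock-infected wells should reveal the damage if they receive the treated medium, but they can't tell me whether the drug or the solvent caused it.

My written prediction is that treated titres will be far below untreated titres even with completely inactive montelukast, plausibly by orders of magnitude as a rough estimate, and perhaps near the detection limit. To test the drug, I would make a 10 mM stock, dilute it 1:1,000 to give 10 µM in 0.1% DMSO, and put 0.1% DMSO in the control at every stage. I would also measure viability in uninfected wells under both treatments. With that design, an inactive drug should give the same titre as the vehicle control.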